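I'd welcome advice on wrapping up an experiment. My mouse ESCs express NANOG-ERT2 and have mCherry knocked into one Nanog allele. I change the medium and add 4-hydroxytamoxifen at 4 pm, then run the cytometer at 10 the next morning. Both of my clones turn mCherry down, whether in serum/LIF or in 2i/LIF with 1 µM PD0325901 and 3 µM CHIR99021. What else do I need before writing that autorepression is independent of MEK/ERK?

You need a condition containing PD0325901 without CHIR99021. When CHIR is present, phosphorylated ERK (pERK) reappears about eight hours after feeding, regardless of tamoxifen. Your cells may have been signalling since midnight.

Grow both clones for at least two passages in serum/LIF with vehicle, PD, CHIR, or both at your current doses, keeping your usual 2i/LIF alongside. PD alone matters most, because it should keep pERK suppressed all night.

Collect lysates 1, 4, 8, 12, 16, and 24 hours after feeding, and probe pERK and total ERK with PD and 2i on one membrane. Experience elsewhere is mixed, so let that blot tell you whether your clones rebound.

Repeat the 18-hour assay in three or more biological replicates, confirming NANOG activation in each medium. Use background-subtracted mCherry medians to calculate 1 − (induced/uninduced) within each condition.

I expect repression to vanish with PD alone and remain in 2i, which would indicate dependence. Back that up with 2 µM SU5402 without CHIR. Write "independent" only if repression survives while pERK stays demonstrably suppressed.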